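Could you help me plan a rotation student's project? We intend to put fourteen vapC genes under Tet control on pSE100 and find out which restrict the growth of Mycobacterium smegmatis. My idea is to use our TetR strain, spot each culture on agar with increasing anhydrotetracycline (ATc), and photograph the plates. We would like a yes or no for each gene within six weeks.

Give the student a second assay from the outset: transformation into cells with no TetR. Spotting alone can pass over a real inhibitor. Rv3320c scores negative on ATc in M. smegmatis, although it gives at least a thousandfold fewer transformants than empty vector without the repressor.

1. Electroporate all fourteen plasmids individually into the TetR-free strain, with an equal amount of empty pSE100 alongside.
2. Divide each plasmid's colonies per microgram by the vector's. Expect inhibitors at 0.001 or below. Other constructs can drop to about 0.1, so a tenfold loss is not a hit.
3. Put the same preparations into your TetR strain and plate without ATc. Good yields here rule out bad DNA.
4. Spot tenfold dilutions of those transformants on 0 to 50 ng/mL ATc, as you intended.

Have the student mark a gene as inhibitory when either test is positive, and say which. Replace your plain "no" with "negative at the expression achieved", and reserve it for genes that are negative in both.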